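Does a dark neuron mean that the label never arrived? In sparse labelling, a dilute driver vector switches on a fluorescent one. A dilution that works in the hippocampus can leave infected cerebellar Purkinje cells unlit, probably because their switching threshold differs. Fully capable cells can give nothing when driven too gently.

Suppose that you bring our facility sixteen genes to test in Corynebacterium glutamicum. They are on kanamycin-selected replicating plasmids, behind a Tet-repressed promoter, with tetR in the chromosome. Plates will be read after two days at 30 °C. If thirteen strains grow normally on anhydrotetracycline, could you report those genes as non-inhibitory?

Here again, one level of drive is applied to targets whose needs may differ. Induction stands in for the driver, and some of your thirteen could be inhibitors that never reach an effective level.

In mycobacteria, the inducer can leave TetR partly repressing, and more inducer or less repressor may not help. Transforming TetR-free cells is more sensitive, with inhibitors giving at least a thousandfold fewer colonies. For Corynebacterium this is only a suspicion, so we advise checking. Transform equal amounts of every plasmid and empty vector into hosts with and without tetR, omitting inducer. A missed inhibitor should lose colonies only in the latter. Treat a hundredfold drop as a provisional cutoff, and adjust it using a known inhibitor and your replicate scatter.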